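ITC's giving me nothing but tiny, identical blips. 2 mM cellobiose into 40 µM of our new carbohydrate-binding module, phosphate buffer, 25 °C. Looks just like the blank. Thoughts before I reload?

My best bet is that cellobiose is too short or simply the wrong ligand. Many CBMs need four to six sugar units, and those that bind crystalline cellulose may ignore soluble sugars altogether. I wouldn't reload the same pair.

- For weak binding or the wrong sugar, try 1 to 2 mM cellopentaose or cellohexaose, or 2 to 5 mg/mL barley beta-glucan or xyloglucan. Your run only reached roughly 0.3 to 0.4 mM in the cell, so it could easily miss a millimolar Kd. Let the CBM family and attached enzyme guide your choice.
- The binding enthalpy could be near zero at 25 °C. Repeating at 10 or 15 °C should reveal that.
- The protein could be inactive. Check for a clean thermal melt. Some CBMs need calcium, so try HEPES with 2 mM calcium chloride, since phosphate precipitates it.

The cheapest way to find a ligand is native affinity gel electrophoresis, with and without about 0.1% polysaccharide, alongside a pull-down on Avicel. Include BSA as a negative control. Retardation in the gel tells you what to titrate, while binding only to Avicel means you should use depletion isotherms instead.

For the next ITC run, dissolve the sugar in the final dialysis buffer and raise the protein to about 100 µM. Keep the sample you just titrated, as it will do for the screens after dialysis.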